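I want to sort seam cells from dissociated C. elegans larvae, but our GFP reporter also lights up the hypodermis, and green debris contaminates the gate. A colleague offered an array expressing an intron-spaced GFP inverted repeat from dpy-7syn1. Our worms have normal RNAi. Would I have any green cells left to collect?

A cell stays green when too little silencing RNA reaches it, and a hairpin made next door need not deliver much. Expect bright seam cells and strongly reduced hypodermal GFP, despite systemic RNAi. Keep dpy-7syn1, since native dpy-7 is weakly active in dividing seam cells.

Cross the array into your present strain. Reports on spread are mixed, so before sorting, photograph both tissues in intact carriers at your harvest stage, using exposures set on non-carrier siblings. If the seam dims, repeat in a sid-1 mutant to distinguish transport from promoter leakage.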